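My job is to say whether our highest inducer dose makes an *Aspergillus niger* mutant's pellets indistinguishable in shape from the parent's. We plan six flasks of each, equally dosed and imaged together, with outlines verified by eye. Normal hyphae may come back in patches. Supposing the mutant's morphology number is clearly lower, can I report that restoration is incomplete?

I'd be relying on an aggregate, and aggregates can conceal a strong response in one constituent. Averaging cortical neurons does this, obscuring that some fully add their responses to light and touch while others fall short. In pellets, uneven regrowth can reduce solidity enough to cancel a better aspect ratio, so a partly rescued strain scores like an untreated one.

That may well happen here, but it would mislead me only if I were measuring progress or ordering doses. I'm asking whether the shapes are the same. Matching shapes must give matching scores, so a clear deficit means something still differs, whether elongation or raggedness. Even healthy raggedness is a difference from the parent.

I'll compare morphology numbers as planned, with flasks as replicates. If the mutant's is clearly lower, I'll report that parental shape isn't fully restored.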